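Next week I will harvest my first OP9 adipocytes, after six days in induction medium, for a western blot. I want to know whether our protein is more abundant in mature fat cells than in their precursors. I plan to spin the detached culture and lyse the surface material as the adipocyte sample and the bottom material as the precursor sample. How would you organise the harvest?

Keep the pellet as your source of adipocytes. Unlike digested fat, six-day OP9 cultures form no floating layer, and all stages sediment together. Your "precursor" lane would therefore include the mature cells.

This has been observed qualitatively, so inspect the surface, supernatant and pellet of a small test spin for large, nucleated, droplet-filled cells, comparing counts and sizes with a mixed, unspun aliquot. Then resuspend the main pellet, separate it gently by size in a calibrated micropillar array, and lyse the large and small cells separately.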